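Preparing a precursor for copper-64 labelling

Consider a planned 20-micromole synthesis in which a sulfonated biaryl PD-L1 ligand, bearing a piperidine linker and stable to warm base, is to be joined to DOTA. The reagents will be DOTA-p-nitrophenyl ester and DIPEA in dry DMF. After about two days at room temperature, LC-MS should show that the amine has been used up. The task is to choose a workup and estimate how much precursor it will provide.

Complete consumption of the amine can still leave a complex mixture. Among its components are molecules of the desired conjugate whose chelator holds one, two or three extra p-nitrophenyl groups. Immediate chromatography removes them as impurities, even though the bond to the ligand has already formed.

The workup therefore begins with a mass search. The product lies 386.18 above the amine, and the adducts follow at intervals of 121.02. A mixture without adducts can be purified directly. One that contains them is stirred at 70 °C for 3 hours before it is concentrated or acidified. This clears the adducts, which are thought to shed their extra groups and become product. A second LC-MS run should be read for both product growth and adduct loss.

The sequence is a practical default, although its superiority to immediate purification has not been established. Final yields of roughly one-third to three-quarters correspond here to about 7 to 15 micromoles. After heating, cool the flask, evaporate the solvent and isolate the precursor by C18 HPLC in water/acetonitrile with 0.1% TFA, following p-nitrophenol at 317 nm.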